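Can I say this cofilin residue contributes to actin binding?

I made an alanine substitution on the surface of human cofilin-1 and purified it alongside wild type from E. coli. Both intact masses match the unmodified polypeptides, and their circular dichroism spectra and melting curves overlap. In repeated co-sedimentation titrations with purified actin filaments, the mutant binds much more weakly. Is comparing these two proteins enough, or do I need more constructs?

Best answer: Those two are enough. In cells, a substitution can weaken binding indirectly by increasing phosphorylation at an inhibitory site, which for cofilin is S3, and you would then repeat it on an S3A background. Your proteins are unphosphorylated, as their masses confirm, and your purified system has no kinase to change that. An S3A pair is therefore unnecessary.

Compare the binding curves at matched pH and actin concentration, as usual. With your folding controls, you can report that the residue contributes to actin binding, consistent with a position at the interface.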